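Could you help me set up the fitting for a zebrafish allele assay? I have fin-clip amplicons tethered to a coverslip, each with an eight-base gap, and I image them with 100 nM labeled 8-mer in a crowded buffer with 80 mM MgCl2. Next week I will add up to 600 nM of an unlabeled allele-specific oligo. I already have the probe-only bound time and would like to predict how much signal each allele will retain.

The natural first move is to keep that bound time fixed and reduce only the number of available gaps. That can overpredict your signal, because 100–600 nM complementary oligo can also cut visits markedly short, with no toehold designed in.

Run separate series with matched and single-mismatch oligos, starting from zero. Extract dwell τ, event frequency and localizations at each concentration C, and try fitting 1/τ = 1/τ₀ + kC. Expect briefer visits and less total binding, chiefly with the match. Reports differ between labs, so let your series decide, and fix τ only if it holds steady.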